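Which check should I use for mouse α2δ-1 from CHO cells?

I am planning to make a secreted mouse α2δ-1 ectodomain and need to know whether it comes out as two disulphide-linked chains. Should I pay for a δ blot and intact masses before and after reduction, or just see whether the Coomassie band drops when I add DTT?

Get the blot and masses. Soluble truncated human α2δ-1 from HEK293-EBNA cells drops about 20 kDa on reduction, for unknown reasons, while being mostly uncleaved. Your construct may differ, but that is a risk to check.

Blot equally heated samples with and without DTT, retaining 10–25 kDa products, and see whether δ leaves the main band. Also incubate aliquots with and without 10 mM DTT in PBS overnight at 4 °C, desalt, and compare them by linear-mode MALDI-TOF in sinapinic acid. Call it cleaved only if the main species loses δ and the corresponding mass.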